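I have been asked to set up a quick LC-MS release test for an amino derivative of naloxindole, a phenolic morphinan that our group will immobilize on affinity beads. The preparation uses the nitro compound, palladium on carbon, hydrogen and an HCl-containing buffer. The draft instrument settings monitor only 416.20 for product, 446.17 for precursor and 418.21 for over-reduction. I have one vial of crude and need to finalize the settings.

Those three channels would miss a byproduct that could bind to the beads just as the product does. The closely related 7′-nitronaltrindole can emerge from hydrogenation in HCl as a chlorinated amine, with the phenol ring the likely site. I cannot assume that a reducing mixture rules this out. Nor can I assume it happens here, as the evidence is slight and concerns a different compound.

I will therefore begin with a positive-ion full scan of the crude. My calculation is 416.20 + 33.96 = 450.16, with the heavier chlorine isotope near 452.16. A convincing hit needs both ions to rise and fall together at about 3:1, normally away from the product peak. Negative ions would be ambiguous because unmodified product can simply pick up chloride.

Both masses will go into the release test, along with 432.19 for hydroxylamine. Any chlorinated amine must come out before immobilization, when separation is still possible. I will also ask the synthesis team to dissolve the free base with acetic acid, which removes the chlorine source.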